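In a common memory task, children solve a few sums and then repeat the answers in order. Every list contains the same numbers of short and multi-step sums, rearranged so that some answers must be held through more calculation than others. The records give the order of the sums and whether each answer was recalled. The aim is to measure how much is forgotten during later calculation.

An answer's retention starts after its own sum ends, yet children recall multi-step answers worse, even with position balanced. Call that cost c. Within a position, accuracy is roughly baseline − cp − f, where p is the proportion of multi-step answers and f is forgetting. Subtracting delay conditions gives:

observed loss ≈ extra forgetting − c × (p at short delay − p at long delay).

A fixed mix makes the bracket positive, hiding forgetting. Therefore estimate both effects: regress recall logistically on own length and subsequent multi-step count, plus child, session and categorical position. Vary the mix to separate preceding lengths too.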